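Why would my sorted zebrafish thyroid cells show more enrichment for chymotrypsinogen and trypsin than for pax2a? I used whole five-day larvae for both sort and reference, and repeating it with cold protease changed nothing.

My best bet is exocrine pancreas in your sort. Its enzyme transcripts are so abundant and tissue-specific that a few cells can outrank real markers, provided pancreas supplies a larger share of your sorted RNA than of the reference. Cold protease changing nothing argues against a dissociation stress response.

1. Acinar cells may enter the gate through autofluorescence or doublets. Run nontransgenic larvae, gate against an empty channel, and tighten singlets. Even a sort that then looks clean can contain them.
2. Your reporter may also weakly label pancreas. Image intact larvae at high exposure and, if so, sort only from heads.
3. Lysed acinar cells may contribute free RNA, though this alone rarely produces enrichment. Wash twice and use sorted negatives as the reference.

The quickest test and likely fix is to cut just behind the ears, use heads for both sort and reference, and run qPCR for prss1 and tg. Judge purity by loss of prss1 alongside enrichment of tg and slc5a5, because pax2a expression in brain, ear and kidney limits its enrichment.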